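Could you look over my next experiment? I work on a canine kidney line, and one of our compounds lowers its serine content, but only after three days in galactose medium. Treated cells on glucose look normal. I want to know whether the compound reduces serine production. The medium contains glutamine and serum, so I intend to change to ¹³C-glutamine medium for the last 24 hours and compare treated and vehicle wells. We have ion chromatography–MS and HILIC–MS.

A quick reading of that experiment could clear the compound wrongly. Glutamine puts so little label into 3-phosphoglycerate (3-PG) that serine may be barely labeled in either group, hiding a real difference.

Use a brief glucose pulse. Your defect takes days to develop and can outlast minutes of glucose, which is long enough to label 3-PG well.

After three days in unlabeled galactose, add a little concentrated [U-¹³C₆]glucose directly to the wells, leaving the medium and compound in place. Use the lowest dose that labels 3-PG well in a pilot. Quench at least three wells per group at 10 minutes and another three at 30. Measure 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3.

Strong, matching 3-PG labeling with less label in both products points to a block downstream of 3-PG. This approach has had little testing, and glucose could reverse some defects within minutes, so also check unpulsed wells for accumulated 3-PG and depleted products.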